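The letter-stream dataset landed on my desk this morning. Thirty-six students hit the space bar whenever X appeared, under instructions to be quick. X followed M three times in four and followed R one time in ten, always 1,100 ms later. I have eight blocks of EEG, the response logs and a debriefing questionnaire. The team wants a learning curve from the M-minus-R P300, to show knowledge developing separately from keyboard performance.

A rising curve could just mean that students act on M more often. Someone who learns the rule and then coasts might even seem to forget it. Other groups' findings are mixed, so I'll test that possibility here.

I'll take correct detections and score the cue's parieto-occipital voltage at 300–600 ms, handling each half of the session separately. The questionnaire lets me split aware from unaware students.

Does the letter matter when speed is equal? Each R trial gets the nearest unused M trial from that student whose response time is within tolerance. I'll average M minus R using 5, 10 and 15 ms limits.

Does speed matter when the letter is equal? Using only M, I'll take the fastest third's amplitude minus the slowest third's.

Both go next to the plain subtraction, with intervals clustered by student. If aware students lose the effect under matching and regain it in the speed split, my curve describes cue use. If it withstands every limit, I can argue for sensitivity beyond speed. X rarely follows R, so I could miss a small knowledge signal, and I won't promise individual scores.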